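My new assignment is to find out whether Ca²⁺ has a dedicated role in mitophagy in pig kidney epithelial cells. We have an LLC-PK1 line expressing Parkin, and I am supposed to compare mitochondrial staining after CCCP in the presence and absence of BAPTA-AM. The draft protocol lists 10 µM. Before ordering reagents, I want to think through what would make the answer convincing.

I should start from 5 µM and verify autophagic flux before interpreting any images. The reason comes from Parkin-overexpressing RPE1 cells treated with CCCP. In them, 10 µM BAPTA-AM sharply reduces autophagy in general, so retained mitochondria cannot reveal a dedicated role for Ca²⁺. Half that dose gives a weaker block with no apparent flux change. I cannot assume that pig cells share those thresholds.

I will order bafilomycin A1 and an LC3 antibody that recognises the pig protein. Vehicle, 5 µM and the draft's 10 µM will each get four conditions in replicate: no addition, CCCP, 200 nM bafilomycin, and both together. For each dose, with and without CCCP, I will subtract lipidated LC3 without bafilomycin from the amount with it. Unless vehicle gives a clear positive difference, I must fix the assay. A difference matching vehicle lets me keep the dose, while a smaller one means diluting further and repeating. Matching wells without bafilomycin will provide the clearance images. Passing excludes only a marked loss of flux.

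What is behind the problem? The lost flux probably accounts for some of the block at 10 µM, but how much is not established. Nor is it settled that Ca²⁺ binding causes the loss. At 5 µM, RPE1 mitochondria cluster less near the nucleus, which might reflect a need for Ca²⁺ signals. Alternatively, one off-target effect, perhaps on microtubule transport, could operate at both doses and leave too small a flux loss to see at the lower one. My blot cannot distinguish these, and I would choose the dose the same way under either.

To address Ca²⁺ itself, I will try silencing the mitochondrial Ca²⁺ uniporter, check flux in those cells, and score them under the microscope because immunoblots can overlook the defect. If the chelator impairs clearance only when flux suffers, I will claim no specificity from it. If it impairs clearance with flux intact, I will take that dose forward alongside the knockdown.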